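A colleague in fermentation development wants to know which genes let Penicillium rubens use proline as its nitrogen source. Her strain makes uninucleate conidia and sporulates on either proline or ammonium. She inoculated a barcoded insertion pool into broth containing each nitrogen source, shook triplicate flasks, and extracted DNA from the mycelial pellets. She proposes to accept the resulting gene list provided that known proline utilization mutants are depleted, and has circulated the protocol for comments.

That check is too easy to pass. Known pathway mutants can drop out while most other scores are noise. Mycelium from broth may give replicate correlations of only about 0.1, possibly because a chance head start lets some germlings dominate. Starting with conidia on agar and collecting the next generation of conidia can bring this to roughly 0.6.

I recommend that she split fresh spores into a starting reference and inocula for replicate proline and ammonium plates. Once new spores mature, she should harvest and mix each replicate and count its barcodes. Gene fitness is the mean of log2(final proportion / reference proportion) across its barcodes.

A hit needs fitness below −1.5 and a fitness-to-standard-error ratio below −3, relative to both the starting spores and the ammonium plates. Plate scores also reflect sporulation, and the ammonium comparison screens out general defects in it.

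Support for this design comes from just one other species, so she should compare replicate agreement in a small pilot first. Any hit seen only in broth remains provisional.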